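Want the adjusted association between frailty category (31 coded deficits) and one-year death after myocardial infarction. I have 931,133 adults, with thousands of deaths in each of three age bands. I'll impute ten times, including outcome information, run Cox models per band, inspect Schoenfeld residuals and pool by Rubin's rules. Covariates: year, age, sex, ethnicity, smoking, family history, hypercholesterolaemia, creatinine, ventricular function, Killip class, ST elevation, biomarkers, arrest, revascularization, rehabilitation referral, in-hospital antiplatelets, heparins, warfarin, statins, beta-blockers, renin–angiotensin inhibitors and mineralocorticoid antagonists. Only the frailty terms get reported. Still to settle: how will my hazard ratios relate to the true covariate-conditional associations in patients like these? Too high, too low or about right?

The obvious expectation is about right. The cohort is huge, deaths are plentiful in every band, the imputation includes the outcome, and the model conditions on the covariates that define the target.

Could overlap among the covariates undo that? Killip class, ventricular function and arrest all track severity, and antiplatelets, statins and beta-blockers tend to be prescribed together. But correlation among adjustment terms widens their own standard errors without biasing the frailty coefficients, and I am not reporting those terms. Frailty estimates would become unstable only if the covariates together almost determined frailty category. A count of 31 varied deficits will be related to creatinine, heart function and treatment, but is far from fixed by them. Even a doubling of variance would widen the log-scale intervals by only about 40%, from a narrow start given thousands of deaths per band.

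So the first reading holds. Keep the full covariate set and expect hazard ratios that are about right as conditional associations, with the widest interval probably for severe frailty in the youngest band.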